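Thresholds differ, so a test strength that suits one subject can register nothing in another that is quite able to respond.

Biochemists estimate the contribution of one subunit of the proteasome, the cell's protein shredder, by blocking it and measuring the activity lost. One proteasome subtype needs extra inhibitor, possibly because a neighbouring subunit alters the site. A dose calibrated on a sensitive subtype therefore gives a low estimate, however well replicates agree.

Behavioural scientists measure touch by pressing graded filaments against a rat's skin. The set used for paws ends at about 15 grams, but a feeding rat often needs more before it withdraws its chin. With that set, a sensitive chin can pass for a numb one.

In each, the shortfall is built into the test, and repetition cannot remove it.

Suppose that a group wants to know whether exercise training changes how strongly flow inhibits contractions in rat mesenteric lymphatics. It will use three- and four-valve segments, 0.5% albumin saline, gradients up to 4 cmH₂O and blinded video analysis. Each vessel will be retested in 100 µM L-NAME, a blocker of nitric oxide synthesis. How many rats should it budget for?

That calculation needs a measurable control response. The gradient here is like the paw filaments, and the long vessel like the chin, probably because its resistance keeps shear low. Extra rats would mostly add zeros, and could hide a real effect of training.

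Healthy segments this long rarely respond under these conditions, while most two-valve segments do. The group should pilot two-valve segments and calculate numbers from their variability. If length is essential, 1 mM luminal L-arginine makes most long segments respond. Unlike a stiffer filament, it probably boosts the response rather than the stimulus, and it often defeats 100 µM L-NAME. That route therefore needs a budget for separate, unsupplemented vessels for blockade.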